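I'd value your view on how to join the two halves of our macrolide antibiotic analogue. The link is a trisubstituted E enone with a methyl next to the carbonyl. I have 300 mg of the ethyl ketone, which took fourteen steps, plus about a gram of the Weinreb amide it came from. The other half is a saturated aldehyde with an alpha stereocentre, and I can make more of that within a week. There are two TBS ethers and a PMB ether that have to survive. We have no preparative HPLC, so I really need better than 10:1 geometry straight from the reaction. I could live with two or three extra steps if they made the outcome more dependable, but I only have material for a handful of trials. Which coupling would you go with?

I'd use a Horner-Wadsworth-Emmons coupling with activated barium hydroxide in wet THF. It is well established for complex polyketide fragments, usually gives this kind of enone at better than 10:1 E/Z, and is mild enough for your aldehyde's stereocentre and the TBS and PMB ethers. The phosphonate is one step from your Weinreb amide, so the ketone stays in reserve.

Start with 100 to 150 mg of amide. Treat about 3.2 equivalents of diethyl ethylphosphonate with 3 equivalents of butyllithium in THF at −78 °C for 30 minutes, add the amide, and quench cold with ammonium chloride once it is consumed, typically within an hour or two. Keeping it cold limits elimination of any beta alkoxy group. Remove the excess reagent thoroughly, and expect doubled NMR signals from the two phosphonate diastereomers, both of which are usable.

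For the coupling, dry barium hydroxide octahydrate at 120 to 140 °C for about two hours. Stir 0.8 to 1 equivalent with the ketophosphonate in THF for 30 minutes at room temperature, then add 1.5 equivalents of aldehyde in 40:1 THF/water, finishing near 0.1 M. Allow several hours to overnight, or longer if hindered. Make the aldehyde that day, preferably by Dess-Martin oxidation, and rehearse with a simple ketophosphonate before committing 20 mg of the real one. Check the crude NMR for isomers and confirm E by NOE.

If you see epimerization or elimination, switch to lithium chloride and Hünig's base in acetonitrile, accepting a slower reaction. If geometry falls just short, the diisopropyl phosphonate often improves it. Should the coupling stall through hindrance, use your ketone in an LDA or LiTMP aldol at −78 °C, then dehydrate with Martin sulfurane or through the acetate with DBU. That forms crowded bonds more readily, but the geometry can depend on the enolization, which matters without HPLC. The LiTMP and acetate route can be highly E selective if you warm the enolate only to −50 °C and recool before adding the aldehyde. Above −30 °C you risk missing your 10:1, probably because the mix of aldol diastereomers changes, and DBU won't reliably correct it. Carry one small trial through elimination before committing the rest.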